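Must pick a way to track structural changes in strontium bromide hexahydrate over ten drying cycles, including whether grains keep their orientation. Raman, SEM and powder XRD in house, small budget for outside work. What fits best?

Use powder XRD as your main method, and spend the budget on diffraction with an area detector for a few individual grains. Ordinary powder scans track phases and peak broadening well, but cannot show whether a particular grain keeps its orientation.

Cycle a thin layer in one holder without regrinding or repacking. Start by drying at 60 to 70 °C in dry gas, safely below the hexahydrate's melting near 89 °C, and rehydrate at room temperature and about 40 to 45% humidity, which saturated potassium carbonate provides. Weigh and scan after each half cycle, expecting about 25% loss to the monohydrate. Seal the holder under Kapton for scans, since the dried salt takes up water quickly.

For orientation, fix three to five grains of your working size in capillaries, open for cycling and capped for measurement. Have a single crystal service measure them fresh, after the first drying, and after cycles one and ten, keeping the mounting orientation fixed. Returning spots mean retention, arcs mean growing misorientation, and rings mean it is lost. Grains much above 0.1 mm absorb strongly and may need reflection geometry or a synchrotron.

If that costs too much, polarised Raman on marked grains at several rotation angles gives a useful surface check. Save SEM for cracking in spare samples, because its vacuum dehydrates the salt.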